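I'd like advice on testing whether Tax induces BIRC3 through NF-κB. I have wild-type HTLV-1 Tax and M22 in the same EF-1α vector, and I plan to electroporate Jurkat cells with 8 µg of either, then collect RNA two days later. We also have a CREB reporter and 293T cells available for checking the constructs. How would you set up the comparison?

The natural first move is to transfect equal DNA, show that M22 still activates the CREB reporter, and attribute any missing BIRC3 induction to NF-κB. But equal DNA does not ensure equal protein. NF-κB activity protects Tax from decay in Jurkat cells, and NF-κB-defective mutants are scarcer there despite near-normal mRNA. A scarce mutant can still drive a CREB reporter and look almost normal in 293T cells. Adding ACHP or dominant-negative IκBα won't resolve this, because they lower Tax too.

The picture is not the same in every lab, so find out what your Jurkat cells do.

1. Electroporate empty vector, wild type and M22 on three separate occasions. Check viability, and confirm that M22 fails to activate NF-κB.

2. Divide each harvest between RNA and protein. Quantify Tax against a loading control, with signals in the linear range. If both proteins are clearly present at equal levels, read BIRC3 in the usual way.

3. If M22 is consistently lower, bring wild type down to meet it. This remedy still awaits testing, but it is where I would start. Try 8, 4, 2, 1 and 0.5 µg of wild-type plasmid, each topped up to 8 µg with empty vector, beside 8 µg of M22.

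4. Stain for Tax to make sure that similar fractions of cells express it. A few bright cells and many dim ones can give identical bands.

5. Graph BIRC3 induction over empty vector against measured Tax protein, and add M22 to the graph.

If wild type barely induces BIRC3 at the M22 protein level, the comparison cannot separate the explanations, so report both. Otherwise, M22 lying on the curve means that low abundance could explain its failure. If it lies far below, acknowledge that the mutant may have other defects, and report support for an additional role of NF-κB.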